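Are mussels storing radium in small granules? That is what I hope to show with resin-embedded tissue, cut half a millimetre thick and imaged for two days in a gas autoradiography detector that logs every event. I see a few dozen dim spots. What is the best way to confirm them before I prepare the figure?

People usually move the section and see whether the spots follow, but surface air pockets follow too. In sections thicker than about 100 µm, these can produce dim, nonradioactive spots that spectra cannot reliably distinguish from granules.

Instead, divide your existing run into about 25 equal intervals and plot each spot's counts, including the first hours. A long-lived source holds steady within counting noise. An air pocket typically climbs for 4–10 hours and levels off, while dust and electronic discharges fade. Present the steady spots as sources, and label those with too few counts as unresolved.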